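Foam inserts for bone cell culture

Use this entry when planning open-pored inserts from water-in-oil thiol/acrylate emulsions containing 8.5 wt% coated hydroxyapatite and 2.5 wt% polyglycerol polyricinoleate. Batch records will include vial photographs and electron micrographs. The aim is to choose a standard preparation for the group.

1. Disperse only the particles in the monomers, because including surfactant now prevents stable emulsification, according to preliminary observations.
2. Shake in two of three water portions. Reserve the third, since similarly limited evidence says surfactant added after all the water leaves closed pores.
3. Add monomer-diluted surfactant, then shake in the reserve. This produces stability and interconnection.
4. Check against surfactant-first and surfactant-last batches, equally dosed and mixed, because results differ between labs.
5. Image fractured inserts, as stability doesn't prove openness. Standardize on the simplest stable preparation showing windows.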